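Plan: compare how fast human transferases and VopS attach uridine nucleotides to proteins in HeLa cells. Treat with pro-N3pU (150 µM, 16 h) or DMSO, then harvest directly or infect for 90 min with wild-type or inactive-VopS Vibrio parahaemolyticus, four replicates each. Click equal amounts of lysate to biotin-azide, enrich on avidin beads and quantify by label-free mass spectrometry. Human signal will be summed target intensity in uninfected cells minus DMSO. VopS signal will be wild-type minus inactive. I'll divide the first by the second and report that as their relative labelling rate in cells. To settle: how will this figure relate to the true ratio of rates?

Metabolic labelling compares rates well when a tracer behaves like the natural substrate, its pool is steady, and product accumulates linearly. Clickable nucleotide profiling was established with adenosine probes, largely to identify targets, which requires only that some transfer occurs. This comparison needs the stronger properties.

The probe may not be a neutral tracer. Its N3 propargyl group replaces a hydrogen-bond donor on uracil's recognition edge. An enzyme that reads this edge could reject it, while a permissive pocket could accept or even favour it. Human transferases and VopS need not discriminate equally against it relative to UTP. The difference could plausibly be tenfold or more, and neither control measures it.

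Timing also matters. Human enzymes label for 16 to 17.5 hours and VopS for at most 1.5, inflating the quotient roughly elevenfold if accumulation is linear. Dividing by time would not repair this reliably, because active probe builds up gradually, human modifications turn over, and VopS delivery lags.

Finally, VopS has a limited supply of Rho GTPases, which it also rapidly AMPylates using ATP. Once those sites fill, its signal reflects target abundance and nucleotide competition instead of speed.

The figure will therefore be a ratio of accumulated probe signals, with no fixed conversion to the true rate ratio. Timing favours the human side, but unknown probe preferences could amplify or reverse that bias. Estimating rates requires early time courses after probe loading, calibrated against native UMP transfer, for example using isotope-labelled uridine and targeted measurement of modified peptides.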